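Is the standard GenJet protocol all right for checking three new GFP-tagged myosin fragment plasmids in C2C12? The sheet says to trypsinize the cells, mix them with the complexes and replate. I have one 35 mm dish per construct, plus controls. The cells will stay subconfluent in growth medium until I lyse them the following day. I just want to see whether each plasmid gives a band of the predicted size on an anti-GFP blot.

Yes, follow the sheet. Suspension transfection causes trouble when C2C12 cells must later fuse, because it impairs differentiation and leaves little expression in myotubes. For that job, you would transfect an attached, nearly confluent layer and start differentiation about 3.5 hours afterward. Your cells will be lysed as myoblasts the next day, so your answer does not depend on fusion.

1. Start with healthy, dividing myoblasts. Include an untransfected dish and one receiving a GFP plasmid that you know works.
2. Prepare complexes in serum-free DMEM, using the DNA and GenJet amounts that your sheet gives for a 35 mm dish. Let them form at room temperature for the stated time, arranging for them to be ready when the cells are.
3. Trypsinize the cells, stop the trypsin with serum-containing medium, and count them. Put the same number in each tube, following the sheet as closely as your subconfluent endpoint allows.
4. Pellet the cells gently and remove the supernatant.
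5. Resuspend each pellet in its complexes and incubate at 37°C for the recommended period.
6. Add warm growth medium, plate the cells, and make any medium change the sheet calls for.
7. The next day, inspect attachment and green fluorescence. Rinse with PBS and lyse in cold buffer containing protease inhibitors.
8. Load equal amounts of total protein and probe for GFP and a loading control. Each fusion should run near the fragment's mass plus about 27 kDa.

Use the positive control to confirm that delivery works in your hands. If it is dark, check cell health and complex preparation. If it is bright but one construct gives no band, examine that plasmid and check the insoluble fraction. A band of the right size will answer your question, although it won't establish that the motor is folded or active.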